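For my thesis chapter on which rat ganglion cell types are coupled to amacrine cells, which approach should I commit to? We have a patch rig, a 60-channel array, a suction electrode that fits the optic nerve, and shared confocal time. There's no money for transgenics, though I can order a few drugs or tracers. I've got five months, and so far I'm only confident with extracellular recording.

Commit to Neurobiotin fills of single ganglion cells in wholemounts. Each good fill gives you both the cell type and its coupled partners, whereas the array and nerve stimulation only let you infer coupling.

Use 5 to 7 MΩ pipettes with about 2% Neurobiotin in an osmotically adjusted potassium internal. Fill for 10 to 15 minutes, allow 30 to 60 minutes for spread, and fix in 4% paraformaldehyde for 30 to 60 minutes. Stain with fluorescent streptavidin, ChAT as a depth reference, and RBPMS to distinguish coupled ganglion cells from displaced amacrines. Treat a few retinas with 100 µM meclofenamic acid to check that spread is junctional, and keep approach pressure low, since spilled tracer mimics coupling.

Budget one month for learning, three for collecting and imaging, and one for analysis and writing. Target two or three types, starting with the large alpha cells, and aim for about ten fills each across several rats. Your extracellular skills will transfer to loose-patch light responses before filling. Book the confocal now.

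If whole-cell fills aren't reliable by week six, switch to juxtacellular electroporation, which avoids breaking in. Failing that, backfill the nerve stump with Neurobiotin plus a fluorescent dextran too large to cross junctions. That can reveal coupled amacrines, though not which ganglion cell types they partner.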